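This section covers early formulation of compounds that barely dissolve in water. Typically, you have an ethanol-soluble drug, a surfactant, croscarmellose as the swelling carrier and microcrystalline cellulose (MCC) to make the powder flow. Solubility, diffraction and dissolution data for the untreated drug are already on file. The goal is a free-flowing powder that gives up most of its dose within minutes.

A batch dried all together and approved on high solubility and low crystallinity may still release more slowly than a simple mixture. Drying with MCC can also help. Findings vary between labs, and this recipe rests on one drug, so step 5 is essential.

1. Dissolve one part drug with 0.25–0.75 parts polyoxyl 40 hydrogenated castor oil in minimal ethanol, so both spread evenly.
2. Knead into about 2.5 parts croscarmellose only. Excluding MCC here matters most, since drying with it can cost half the early release.
3. Dry at 40 °C for a day, then collect the 0.3–0.85 mm fraction so that size is controlled.
4. Add dry MCC for flow, aiming for a Carr's index of about 20% or less: 100 × (tapped density − bulk density) / tapped density.
5. Compare dissolution with a dry blend and with the same formula dried with MCC and sieved alike. This establishes your drug's ranking.
6. Choose the surfactant level from early time points, because extra surfactant need not speed release.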